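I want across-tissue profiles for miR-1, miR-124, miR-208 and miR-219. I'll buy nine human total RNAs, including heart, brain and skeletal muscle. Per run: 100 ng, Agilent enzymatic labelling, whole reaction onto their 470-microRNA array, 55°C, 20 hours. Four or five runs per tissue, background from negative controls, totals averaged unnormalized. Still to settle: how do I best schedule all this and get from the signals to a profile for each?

Without normalization, day effects pass straight into the totals, so tissue must not be confounded with day. Equal 100 ng inputs provide the common scale.

Could labelling miss some targets, say miR-208 or miR-219? The ligase adds one pCp-Cy3 to a free 3′ hydroxyl, which all four have, and DMSO loosens structure that would hinder it. Any remaining sequence bias is the same in every tissue, so it scales a profile without changing its shape. Only near-total failure would hide one, and this chemistry gives me no reason to expect that. Labelling stays as planned.

I expect miR-1 in heart and skeletal muscle, miR-208 in heart, and miR-124 and miR-219 in brain.

I'll run four or five blocks, each containing all nine tissues, freshly labelled from one master mix and randomized across array positions. For each array, I'll subtract negative-control background and sum each microRNA's probe signals, marking totals within noise as undetected. Each profile is then that microRNA's mean total, with its standard deviation, plotted across the nine tissues.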